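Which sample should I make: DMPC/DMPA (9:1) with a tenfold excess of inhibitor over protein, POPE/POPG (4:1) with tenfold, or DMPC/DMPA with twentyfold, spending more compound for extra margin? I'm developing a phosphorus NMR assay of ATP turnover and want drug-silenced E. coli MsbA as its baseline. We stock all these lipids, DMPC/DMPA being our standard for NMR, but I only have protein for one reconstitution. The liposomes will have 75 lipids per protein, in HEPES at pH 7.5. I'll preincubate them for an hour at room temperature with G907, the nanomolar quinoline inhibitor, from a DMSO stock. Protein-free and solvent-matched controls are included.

The silenced sample must stand for zero MsbA turnover, yet the nanomolar potency of G907 belongs to the conditions in which it was measured. The compound is hydrophobic and binds within the transmembrane region, so both its access to the site and the shape of that site can depend on the surrounding lipid.

DMPC melts near 24 °C, and adding the much higher-melting DMPA raises the transition. During a room-temperature preincubation, that bilayer would be largely in the gel phase, which can hinder drug entry and protein motion. Its short, saturated chains and choline headgroups also differ considerably from the E. coli inner membrane. POPE/POPG is much closer to the native composition and melts in the low twenties or slightly below. The risk with DMPC/DMPA is therefore incompletely inhibited protein that goes on producing phosphate in the spectrometer. The protein-free control accounts for spontaneous hydrolysis and the solvent control for DMSO, but neither would rescue that baseline.

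Doubling the inhibitor would help most if supply were limiting. At NMR protein concentrations, a tenfold excess already provides five molecules per site, even counting two sites per dimer, at a concentration far above nanomolar. It also amounts to one drug molecule per 7.5 lipids. Twentyfold would make that one per 3.75, risking precipitation or membrane disruption without reliably improving binding.

The attraction of DMPC/DMPA is its familiar NMR behaviour, but this assay follows soluble ATP, ADP and phosphate, whose sharp signals should remain measurable with either mixture. Little is lost by changing lipids, whereas poor inhibition could waste the only reconstitution.

Since inhibition is likelier but still not guaranteed in POPE/POPG, a few micrograms of the proteoliposomes should go into a colorimetric ATPase assay with and without G907 before the rest is dosed. If treated activity approaches the protein-free rate, proceed. Otherwise, preincubate longer at about 30 °C, and report any persistent turnover as residual activity instead of defining it as zero.

Make the POPE/POPG (4:1) sample with the tenfold excess.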